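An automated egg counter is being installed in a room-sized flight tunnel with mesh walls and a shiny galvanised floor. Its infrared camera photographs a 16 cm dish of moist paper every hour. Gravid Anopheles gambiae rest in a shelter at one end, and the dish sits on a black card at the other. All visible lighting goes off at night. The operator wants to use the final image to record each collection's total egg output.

The shiny floor beneath a large, dark flight space is the detail to notice.

**1. Why could a perfectly accurate camera still understate output?**

It sees only the dish. Under these conditions females often lay on the floor, probably because reflective metal resembles water. The black card may offer little contrast once the lights are out.

**2. What should the operator change?**

Most importantly, she should direct a dim visible lamp at the dish for the entire night. She should also move the dish and camera close to the shelter before dusk. The lamp should run cool, bypass the room timer and be just bright enough to pick out the paper, with minimal spill.

**3. How can she tell whether it works?**

The mechanism is untested and experience is narrow, so she should alternate settings, including no lamp. She cleans marked floor patches beforehand, then multiplies their morning egg count by total floor area over sampled area. Dividing dish eggs by dish plus estimated floor eggs gives the capture fraction. She keeps the dimmest setting that makes it high.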